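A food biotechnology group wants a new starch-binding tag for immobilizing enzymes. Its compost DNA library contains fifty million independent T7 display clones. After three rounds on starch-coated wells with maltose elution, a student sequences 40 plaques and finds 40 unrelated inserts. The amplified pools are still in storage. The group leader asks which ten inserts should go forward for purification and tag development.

**1. Which ten inserts deserve purification?**

None has earned it yet. Net enrichment on glycans may be just 10- to 15-fold per round. A binder starting at 2 × 10⁻⁸ would now have a frequency f of roughly 7 × 10⁻⁵ at the higher rate. Its chance of appearing, 1−(1−f)^40, is about 0.3%. These inserts could all be background even if the library holds excellent tags.

**2. How can the group obtain a meaningful shortlist?**

It should resume panning. The total rounds required are log(target odds / starting odds) / log(E), with odds f/(1−f) and net enrichment E per round. Reaching 10% takes six or seven, so the group should budget eight and shortlist recurring inserts confirmed by sequencing.

**3. What needs checking before tag development?**

The assumed E is thinly supported, so the student should track a known binder diluted into insertless phage by plaque PCR. Shortlisted proteins must also bind starch after purification, since recurrence does not prove binding. Long selections narrow the pool, so fewer than ten candidates may remain.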